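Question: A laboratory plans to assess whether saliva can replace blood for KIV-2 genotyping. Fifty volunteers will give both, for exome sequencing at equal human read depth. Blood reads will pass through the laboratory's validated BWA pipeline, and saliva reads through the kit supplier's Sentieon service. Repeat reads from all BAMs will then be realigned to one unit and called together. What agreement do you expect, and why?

Model answer: The paired samples share their final processing, but are screened for entry to it in different ways. A common ending cannot equalise inputs when an earlier screen has already withheld some material and let other material through.

The screen is the genome alignment, which assigns reads to KIV-2 or to closely similar neighbours. Different assignments remove true variants or add false ones. Agreement may thus be poorer than the specimens warrant, by an unknown amount, and saliva could be rejected for a computational fault.

Realignment to one unit preserves the consequences of the initial alignment, even when the two aligners are nominally equivalent. The laboratory should obtain all raw saliva reads and map them to the whole genome with the same validated BWA version, options and reference as the blood. Only then should it extract the repeat and measure agreement.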